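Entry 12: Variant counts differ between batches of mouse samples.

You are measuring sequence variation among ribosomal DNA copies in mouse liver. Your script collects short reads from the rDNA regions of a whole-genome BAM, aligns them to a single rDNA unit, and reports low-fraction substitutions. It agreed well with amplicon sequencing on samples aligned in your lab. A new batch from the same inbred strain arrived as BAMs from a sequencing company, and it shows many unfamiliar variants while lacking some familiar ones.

Reads reach your script only after a genome aligner has divided them between the rDNA regions and similar fragments elsewhere. A different aligner, setting, or reference can divide them differently. Realignment to one unit cannot retrieve reads that were never collected, and it turns wrongly collected reads into apparent variants. Raising the calling threshold will not restore the missing reads.

Compare the @PG and @SQ header lines with those of your validated samples. Unless they confirm an identical pipeline, request FASTQ files, or group each entire BAM by read name and convert it to paired FASTQ. Remap all reads to the whole mouse genome with your validated aligner, version, options, and reference. Do this even if the company's software is described as equivalent. Then extract with strict boundaries, keep multimapping reads, and call again.

Evidence for this effect is limited and comes from human LPA, so confirm the diagnosis by processing a few mice both ways and comparing each result with amplicon calls. Keep the company's alignments only if both routes give matching calls.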